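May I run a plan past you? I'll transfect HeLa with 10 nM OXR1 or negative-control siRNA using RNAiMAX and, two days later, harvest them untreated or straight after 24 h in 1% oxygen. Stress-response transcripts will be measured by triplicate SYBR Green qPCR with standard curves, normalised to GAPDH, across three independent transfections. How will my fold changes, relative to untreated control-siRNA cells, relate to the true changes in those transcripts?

Each measured fold change will be the target's true change divided by GAPDH's change, so I need GAPDH to hold still. I've no particular reason to expect OXR1 knockdown to move it. Hypoxia is different, though: GAPDH is a glycolytic gene induced by HIF-1, and 24 hours at 1% oxygen is ample time for its mRNA to rise, perhaps roughly two- to threefold.

Would that cancel? Not against your untreated baseline, which lacks the induction. If GAPDH tripled, a true threefold increase would look flat, and an unchanged transcript would seem to fall to a third. Standard curves and replicates wouldn't reveal it. Comparing the two siRNAs within hypoxia would cancel it, but only if knockdown leaves the HIF response alone.

I'd normalise instead to two or three references such as TBP and RPLP0, checked for stability at equal RNA input across all four conditions. As planned, your normoxic fold changes should be about right, but the hypoxic ones will all be too low by the factor that GAPDH rises.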